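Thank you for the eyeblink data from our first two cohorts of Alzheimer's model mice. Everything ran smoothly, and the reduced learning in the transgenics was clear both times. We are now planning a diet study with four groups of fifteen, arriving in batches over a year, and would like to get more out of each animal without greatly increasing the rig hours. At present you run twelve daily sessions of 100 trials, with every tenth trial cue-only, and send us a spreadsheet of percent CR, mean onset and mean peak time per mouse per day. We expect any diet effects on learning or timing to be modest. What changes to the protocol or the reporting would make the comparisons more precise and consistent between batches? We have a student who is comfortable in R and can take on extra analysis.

I would keep the twelve sessions and make the biggest change in the reporting. Ask us for the eyelid traces and one row per trial, giving mouse, batch, rig, day, trial type, baseline, amplitude, onset, peak time and any exclusion reason. Your student can then analyze eyelid closure just before the puff across all valid trials, which captures graded differences that percent CR discards.

In the protocol, I would raise cue-only trials to one in five, placed pseudorandomly. These are the only trials where the peak is uncontaminated by the reflex, so this doubles your best timing data at no cost in rig hours. It may slow learning slightly, so keep one in ten if direct comparison with the earlier cohorts matters.

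Either way, summarize timing as medians over three-day blocks, and plot each trial's amplitude against onset and peak time. Smaller responses cross an onset threshold later, and small random eyelid movements make up more of a poor learner's scored CRs, so a diet that only improves learning can appear to improve timing.

For consistency, put all four groups in every batch, balanced for sex, rig and time of day. Fix the age at testing, time on diet, habituation and scoring rules, and send the mice coded. Puff pressure at the nozzle and cue intensity should be checked before each batch. Spread each diet across as many cages as practical, and record body weight and, if possible, locomotion, since diet can change activity and running affects conditioning.

Choose one primary learning measure and one timing measure in advance, such as mean closure over the steepest days of acquisition and peak time over days ten to twelve. In lme4, fit genotype, diet, their interaction, sex and batch, with a random effect for cage, adding mouse for repeated measures. Fit timing on individual cue-only CRs, adding trial amplitude, day and a mouse-by-day random effect. Check that the groups overlap in amplitude, and report the unadjusted result too, since adjustment can hide a real change in both size and timing.

Before starting, have your student simulate power from the first two cohorts. Fifteen per group gives 80% power only for pairwise differences of about one standard deviation, and extra trials cannot remove variation between mice. If that falls short, extra animals in the two transgenic groups will help more than longer sessions.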